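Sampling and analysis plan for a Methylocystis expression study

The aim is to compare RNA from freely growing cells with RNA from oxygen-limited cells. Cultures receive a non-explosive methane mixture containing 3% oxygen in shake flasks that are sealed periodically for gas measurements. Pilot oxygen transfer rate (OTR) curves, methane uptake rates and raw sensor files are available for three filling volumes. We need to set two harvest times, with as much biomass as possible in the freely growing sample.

The comparison depends chiefly on taking the first sample early enough. Harvesting just before the plateau would suit air, but at 3% oxygen we expect a shoulder lasting hours. Sampling there could put limited cells in both groups and hide expression differences.

1. We will plot ln(OTR) against time for each pilot flask and identify the straight section. The first harvest will fall at least one measurement cycle before that section ends.

2. The second harvest will follow once OTR has fully levelled off.

3. We will confirm that larger fills slow earlier and plateau lower. Rising oxygen consumption per methane will count as supporting evidence. Because nitrate exhaustion can also raise that ratio and bend the curve, we will test whether extra nitrate moves the bend.

4. We will inspect headspace oxygen for dips during closures and drift across cycles. Both reduce the driving force for transfer and probably contribute to rounding, although oxygen affinity may also matter.

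Evidence on the shoulder's length is thin, so each harvest will be checked against that flask's live curve.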